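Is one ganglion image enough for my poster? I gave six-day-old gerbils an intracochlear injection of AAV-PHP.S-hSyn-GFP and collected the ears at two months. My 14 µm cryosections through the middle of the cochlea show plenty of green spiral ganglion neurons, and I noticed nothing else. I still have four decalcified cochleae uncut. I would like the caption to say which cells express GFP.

**Best answer:** Check the inner hair cells before writing that caption. With this vector in gerbil pups, most can turn green despite the synapsin promoter, and your cryosections catch only a few per turn. Slice the remaining ears about 220 µm thick, perpendicular to the modiolus, to see stretches of hair cell row with their neurons. Immunolabel GFP, calretinin for hair cells and parvalbumin for neurons, then clear and take confocal stacks. Give the positive fraction of each population in every turn. Evidence across doses is thin, so let your own counts decide the wording.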